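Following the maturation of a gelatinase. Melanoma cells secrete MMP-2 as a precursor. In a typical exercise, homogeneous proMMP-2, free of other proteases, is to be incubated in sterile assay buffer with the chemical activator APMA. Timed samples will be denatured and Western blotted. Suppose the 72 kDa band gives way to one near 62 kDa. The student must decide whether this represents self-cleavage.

It does. Smaller bands are ambiguous when other enzymes have access to the protein, as in melanoma cells or their extracts, where even inactive hMp84 calpain-3 is fragmented. This reaction contains only one protease and involves no cell extraction. APMA loosens the propeptide's hold on the active site but does not itself cut peptide bonds, so MMP-2 must make the cut. Load equal aliquots, measure the precursor and product bands at each time, and report the conversion as the time course of autolytic processing.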